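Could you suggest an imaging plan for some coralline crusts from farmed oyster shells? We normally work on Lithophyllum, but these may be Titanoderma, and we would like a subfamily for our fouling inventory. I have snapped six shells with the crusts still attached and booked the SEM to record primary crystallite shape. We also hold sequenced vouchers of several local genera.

Because the crusts are still on the shell, their basal cells, the hypothallus, should be intact. In Lithophyllum, that tissue shows regular rhomboidal plates, whereas the perithallus and usually the epithallus show irregular grains that invite misclassification. Simply imaging the most accessible cells could mislead you here too.

However, support for this is slim even in Lithophyllum, and findings differ among labs. Begin with your vouchers, imaging the same tissues in Titanoderma and in genera outside Lithophylloideae. Published schemes rely on epithallial and meristem walls, so hypothallial rhomboids may not distinguish your groups.

If they do, follow each shell contact and magnify the boundaries between filaments. Where the base is damaged, use prostrate cells covering a buried conceptacle. Examine the outermost wall layer face-on in several cells, looking for plates around 0.3–0.4 µm wide, and note the tissue. Rhomboids accompanied by radial secondary rods would support Lithophylloideae.

Without a hypothallus, try epithallial and meristem side walls, and leave the shape undetermined if you see only grains.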